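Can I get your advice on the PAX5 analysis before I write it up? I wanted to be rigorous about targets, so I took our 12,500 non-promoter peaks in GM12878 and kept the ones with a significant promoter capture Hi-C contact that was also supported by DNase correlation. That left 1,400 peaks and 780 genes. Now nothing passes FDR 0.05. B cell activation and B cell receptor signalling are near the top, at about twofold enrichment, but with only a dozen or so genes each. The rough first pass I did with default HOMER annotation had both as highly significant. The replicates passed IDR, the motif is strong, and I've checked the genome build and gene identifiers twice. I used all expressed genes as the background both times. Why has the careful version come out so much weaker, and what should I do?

The careful version has most likely lost power. Requiring both kinds of evidence removed 89% of your peaks, and twofold enrichment on a dozen genes will rarely survive correction across thousands of terms. Both filters miss real targets: capture Hi-C has limited sensitivity at short range, and DNase correlation can miss enhancers of broadly active promoters. Having the expected terms near the top is reassuring.

For the main analysis, I'd keep all 12,500 peaks. Use links supported by either source, allowing several targets per peak, and assign every unlinked peak to the nearest TSS. The links reach targets beyond intervening genes, while the fallback keeps the signal they miss. Supply this map as a custom locus definition to Poly-Enrich or ChIP-Enrich. These account for locus size, which may have inflated the HOMER significance. Analyse promoter peaks as well, since you otherwise risk missing direct targets such as CD19. To claim the enrichment is specific to PAX5, compare against matched GM12878 open chromatin, because B cell enhancers in general will favour these terms.

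You can confirm the explanation by applying HOMER annotation to several random sets of 1,400 peaks. Similar fold enrichment with lost significance points to sample size.

Strict filtering suits claims about individual targets, so present the 780 genes as higher-confidence candidates, giving fold enrichment, counts and the actual FDR. Their background should be expressed genes that were baited and eligible for the DNase analysis. Report both analyses, and avoid tuning filters until something passes. If the corrected full analysis is also weak, test your targets against PAX5 perturbation expression data before making a pathway claim.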